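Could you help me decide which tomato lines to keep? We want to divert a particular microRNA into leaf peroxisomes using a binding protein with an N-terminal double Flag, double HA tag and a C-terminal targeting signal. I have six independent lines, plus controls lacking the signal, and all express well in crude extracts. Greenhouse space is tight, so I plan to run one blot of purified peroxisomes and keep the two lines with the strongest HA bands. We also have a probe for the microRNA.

Select on microRNA delivery, because your planned blot could make you discard working lines. HA-tagged carriers can be plentiful in crude extract and deliver RNA well, yet scarcely register in plant peroxisomes. An antibody against the carrier itself may do no better.

1. Purify peroxisomes from candidates and controls in parallel, using about 20 grams of fresh, never frozen, leaves per sample. Take RNA and protein from each preparation.
2. Probe total and peroxisomal RNA. The microRNA should be in every total extract, but in peroxisomes only when the carrier has the signal. Repeat with independently grown plants.
3. Verify similar organelle recovery with a hydroxypyruvate reductase blot.
4. Detect the carrier on a separate, more heavily loaded blot. Find the amount with a loading series and state the difference.
5. Keep lines that deliver reproducibly, however faint their bands. Lines showing neither cargo nor carrier remain unverified.

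This behavior rests on limited Arabidopsis evidence, so your controls must settle the matter in tomato. Delivery will not tell you what fraction of the carrier was imported.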